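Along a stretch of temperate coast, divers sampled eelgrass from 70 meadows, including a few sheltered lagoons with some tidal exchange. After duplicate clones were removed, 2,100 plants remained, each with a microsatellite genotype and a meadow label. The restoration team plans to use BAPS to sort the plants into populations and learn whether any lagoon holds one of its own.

A lagoon contributes about 30 plants among 2,100, and gene flow keeps its allele frequencies near those outside. With a ceiling of K clusters, starting groups average at least 2,100/K plants. At K = 20, that is 105, enough to engulf a lagoon. Separating one plant rarely improves the score, so replicates can all miss the same population.

A test follows from the sampling. Every partition of meadows also partitions the plants. With identical plants, loci and model, its analytical log marginal likelihood is unchanged. Therefore:

optimal plant-level logML ≥ best meadow-level logML.

First cluster the 70 meadows repeatedly, a much easier search, to obtain the right-hand side. Any plant-level result below it is demonstrably suboptimal. Then make the start finer, replicating at perhaps K = 100, 300, 500 and 800, until scores satisfy the inequality and stop rising. Those values are only lightly tested, so follow the scores. Where supported, also start from the meadow solution. Keep the best partition, remembering that passing a lower bound cannot prove global optimality.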